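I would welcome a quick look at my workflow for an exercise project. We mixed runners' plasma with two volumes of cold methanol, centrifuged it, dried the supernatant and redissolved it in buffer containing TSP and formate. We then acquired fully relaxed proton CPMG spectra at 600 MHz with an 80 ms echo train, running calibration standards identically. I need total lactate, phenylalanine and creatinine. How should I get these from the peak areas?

Ordinary integration will do. CPMG underestimates totals when protein in the tube binds metabolites, weakening and broadening their peaks, and that is when a linewidth-based correction helps. Your methanol step released the bound metabolites and removed the protein before measurement, so that cause is absent.

Integrate a resolved signal for each compound, normalize it to TSP, and read the concentration from your calibration standards. Then scale for the original plasma volume, the fraction of supernatant taken and the final volume. Report those values as they stand.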